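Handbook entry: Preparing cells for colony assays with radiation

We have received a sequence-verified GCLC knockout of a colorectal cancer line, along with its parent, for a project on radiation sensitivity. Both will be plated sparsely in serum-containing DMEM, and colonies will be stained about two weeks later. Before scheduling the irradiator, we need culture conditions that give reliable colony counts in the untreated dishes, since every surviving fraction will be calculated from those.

Colony counts arise from prolonged survival and division, so brief rescue is insufficient.

1. Give both lines freshly prepared 3 mM reduced glutathione with 100 µM β-mercaptoethanol. Glutathione alone can support four days' growth while leaving dishes nearly empty of colonies.
2. Avoid relying on ferroptosis blockers or glutathione ethyl ester. In pancreatic lines, GCLC loss kills chiefly by apoptosis, and the ester may not replenish glutathione.
3. Pilot 1,000–3,000 knockout cells per 60 mm dish, scoring on days 10 and 17, because reports conflict and colorectal cells may behave differently.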